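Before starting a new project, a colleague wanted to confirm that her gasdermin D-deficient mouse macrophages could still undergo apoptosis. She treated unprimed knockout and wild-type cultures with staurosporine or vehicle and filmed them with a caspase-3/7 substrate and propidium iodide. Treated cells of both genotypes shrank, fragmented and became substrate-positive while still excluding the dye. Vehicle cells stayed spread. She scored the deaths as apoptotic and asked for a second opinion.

Her scoring is right. With these knockouts, appearance becomes doubtful when nigericin is used to activate NLRP3. The ionophore can swell cells that have active apoptotic caspases, probably by an osmotic effect, so apoptosis gets recorded as necrosis. Such experiments are better imaged with 5 mM ATP, and because pyroptotic cells also cleave caspase-3/7 substrates, the order of the signals matters. Reports of that swelling are inconsistent across labs, and anyone using nigericin should check it in their own cells.

She used staurosporine, a standard apoptosis inducer, and no nigericin was present to distort the picture. Shrinkage, fragmentation and caspase activity behind an intact membrane all support the ordinary interpretation.

She can finish the analysis in the usual way. In each field, she should divide the number of apoptotic cells by the number present at the start, then average within each independent culture and report the vehicle values alongside. Cells that admit dye after fragmenting keep their apoptotic label, since secondary necrosis is expected in a dish. Her treatment needs no change.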